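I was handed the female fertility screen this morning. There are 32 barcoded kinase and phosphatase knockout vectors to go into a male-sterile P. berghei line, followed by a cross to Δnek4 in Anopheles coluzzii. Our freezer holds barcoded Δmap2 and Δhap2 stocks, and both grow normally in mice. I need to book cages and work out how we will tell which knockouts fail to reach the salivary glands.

My biggest decision is the stock, and blood growth cannot tell me whether its mutation matters after fertilization. I'll thaw Δhap2, because the Δmap2 barcode tends to slip below half and swing widely in oocysts and sporozoites despite looking perfect in blood.

Support for that preference is limited, so I'll book a pilot first. For each replicate's blood, midguts and glands, I'll compute background reads over background plus target reads. Two barcodes per mutant should give 50%. If mosquito values sag or spread much more than blood values, I'll change lines before screening.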